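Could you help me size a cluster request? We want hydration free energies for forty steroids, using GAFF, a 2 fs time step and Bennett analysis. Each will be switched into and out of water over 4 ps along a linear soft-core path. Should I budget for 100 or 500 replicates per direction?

That depends on whether the solvent can keep up. Any rearrangement forced too quickly adds waste to the work, and nearly reversible trajectories become exponentially rare. Water caught inside an emerging steroid is such a case, so even 500 replicates could buy a repeatable but biased number.

Improve the path before booking. Combine soft-core with enveloping distribution sampling at negative s, which draws the energy gap ΔU = U_B − U_A toward a moving offset and clears water earlier. Budget first for equilibrium runs of the decoupled (A) and coupled (B) states, giving the gap's means μ and standard deviations σ. Slide the offset linearly from μ_A to μ_B, and try s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Include the offset change in the work and add μ_B to the estimate. Once pilot forward and negated backward works overlap, choose the replicate count from their bootstrap error.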